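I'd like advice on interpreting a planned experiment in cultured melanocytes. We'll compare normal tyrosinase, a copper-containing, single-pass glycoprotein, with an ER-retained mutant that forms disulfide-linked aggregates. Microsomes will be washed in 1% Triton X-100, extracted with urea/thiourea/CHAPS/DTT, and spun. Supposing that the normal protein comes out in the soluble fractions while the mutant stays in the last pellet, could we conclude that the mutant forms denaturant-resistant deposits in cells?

You would be judging the state of a membrane-resident aggregate after taking its membrane away. That handling can itself create resistance, since small aggregates may fuse into large ones, probably by way of segments that the lipid used to cover.

Your mutant enters the wash both anchored and cross-linked, so it is open to this change, and the error would be toward making the cellular material look tougher than it is. Normal tyrosinase doesn't control for that, because it isn't aggregated to begin with. You could say that the proteins behave differently, but not that the resistant deposits existed before lysis.

Disulfide-linked aggregates of single-pass proteins in yeast can dissolve readily in your extraction buffer, yet resist it once washed with Triton. Whether melanocyte membranes behave likewise needs checking. Prepare them without detergent and reserve an unwashed aliquot. Suspend this and the washed sample in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mix for an hour at room temperature, and centrifuge for 45 minutes at 16,000 × g. Boil the pellets in 4% SDS with DTT, blot equal proportions, and divide each supernatant signal by the sum of supernatant and pellet. Low recovery from both would support your interpretation. If only the washed sample resists, attribute that to the preparation, and extract unwashed membranes from then on.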